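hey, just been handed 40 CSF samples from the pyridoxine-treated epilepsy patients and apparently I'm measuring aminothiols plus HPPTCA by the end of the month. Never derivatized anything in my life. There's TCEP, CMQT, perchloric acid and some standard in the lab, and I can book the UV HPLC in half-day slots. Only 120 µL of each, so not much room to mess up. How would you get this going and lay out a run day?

Plan around a five-hour wait: thiols label in minutes, but HPPTCA labels slowly after acidification, so early injections miss much of it.

Check sensitivity before thawing anything. CSF homocysteine and HPPTCA may fall below UV limits, even on pyridoxine. Spend the first week practising on standards and spiked spare CSF, and arrange LC-MS/MS if you can't reach submicromolar levels. Check today that you have standards for every analyte, especially HPPTCA.

Trial this on batches of about six patients:

1. Thaw on ice, shielded from light. Take 50 µL, leaving enough for a repeat.
2. Add 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M TCEP. Wait 15 minutes.
3. Add 10 µL of 0.1 M CMQT and wait five minutes.
4. Add 10 µL of 3 M perchloric acid, wearing gloves and goggles. Hold everything, including calibrators, for five hours at room temperature.
5. Equilibrate a C18 column at 1 mL/min and 355 nm, using 0.1 M trichloroacetic acid (adjusted to pH 1.7) and an 11 to 40% acetonitrile gradient.
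6. Spin at 12,000 g for ten minutes at 4 °C and inject 20 µL from an insert.
7. Run a reagent blank, five calibrators, then patients bracketed by controls.

Prepare early for an afternoon slot, or the day before, as finished extracts should keep for 48 hours. These are plasma timings, so confirm the plateau by injecting spiked CSF hourly and next day. Calibrate HPPTCA separately, since it can release cysteine, using stock kept dark at 4 °C for at most four hours. Book nine slots to allow for repeats.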